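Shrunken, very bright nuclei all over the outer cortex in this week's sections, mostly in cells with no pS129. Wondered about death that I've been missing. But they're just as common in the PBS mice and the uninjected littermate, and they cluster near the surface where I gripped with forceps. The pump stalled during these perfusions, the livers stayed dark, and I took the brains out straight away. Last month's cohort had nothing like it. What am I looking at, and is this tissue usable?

These are almost certainly dark neurons, an artefact of handling brain before it has fixed. Pressure makes poorly fixed neurons shrink and their nuclei condense, so they stain intensely. The dark livers point to failed perfusion, the clustering matches your forceps, and their presence in the controls argues strongly against death from seeding.

To confirm, look at a few sections at high magnification with cresyl violet. Dark neurons are uniformly shrunken and angular, often with corkscrew dendrites, among normal neighbours. Apoptotic nuclei tend to break into rounded chromatin fragments. If doubt remains, stain for cleaved caspase-3 and Iba1 alongside last month's tissue, expecting no increase or microglial clustering in the affected patches. Avoid relying on TUNEL or Fluoro-Jade, which can mislead in damaged tissue.

The tissue is partly usable. You can probably map pS129 inclusions away from the damage, provided deeper staining matches last month's. Set one exclusion rule and apply it blind across groups. I wouldn't use this cohort for pyknosis, cell size or subtle glial morphology, and further fixation won't reverse the change. Residual blood will autofluoresce and raise background with anti-mouse secondaries, so include a no-primary control and treat the cohort as a separate batch. For the death question, go back to last month's sections.

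Before the next perfusion, check the pump and tubing, clear any bubbles and measure the actual flow. Run PBS at about 5 to 10 mL/min until the liver pales, then 30 to 50 mL of fresh 4% PFA, looking for stiffening of the body. If the liver stays dark, check the needle position and the cut in the right atrium. Keep filled syringes ready in case the pump stalls again.

The most useful change is to delay dissection. Leave the brain in the opened skull in PFA at 4°C overnight, especially after a doubtful perfusion, then lift it out with a spatula.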